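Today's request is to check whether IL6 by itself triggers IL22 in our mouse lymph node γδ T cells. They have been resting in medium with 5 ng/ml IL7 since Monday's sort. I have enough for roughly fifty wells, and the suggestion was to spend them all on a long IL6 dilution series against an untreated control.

I would rather spend half those wells on removing IL7. It may amplify IL6 without raising the baseline, so subtraction cannot correct for it. That is known from just one lymphoma line, so I need to test it here.

I'll wash the cells and run 0, 1, 10 and 50 ng/ml IL6 with and without IL7, comparing the rises over each arm's own control. Only the IL7-free rise answers the request. To avoid mistaking death for lost synergy, I'll also compare IL22 per viable cell and include a positive control in each arm.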